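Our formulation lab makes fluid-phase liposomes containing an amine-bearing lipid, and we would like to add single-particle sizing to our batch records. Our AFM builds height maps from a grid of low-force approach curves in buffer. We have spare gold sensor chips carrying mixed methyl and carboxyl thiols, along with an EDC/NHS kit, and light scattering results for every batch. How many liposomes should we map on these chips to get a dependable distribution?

About 100 is a reasonable start, but the support matters far more than the count. Gentle probing cannot undo damage done during attachment. A partly hydrophobic layer with short amide links is likely to spread a soft bilayer, and it may break liposomes or retain an unrepresentative subset. You could be low by something like a factor of two in diameter, even when sizing by volume.

My first choice would be mica with poly-L-lysine and glutaraldehyde. Give a freshly split sheet 30 minutes under 0.01% poly-L-lysine, another 30 under 0.2% glutaraldehyde, and a final 30 under liposomes in amine-free buffer. Flush with PBS after each, and never let the liposomes dry. Expect higher coverage and taller particles, though still not spheres.

Correct the widths for your tip, then take the cube root of width squared times height.

I am extrapolating from sparse exosome evidence, so run both supports against your scattering results, remembering that scattering overweights big particles. Choose the closer match, and distrust nearly empty maps containing only small objects, however round they look.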